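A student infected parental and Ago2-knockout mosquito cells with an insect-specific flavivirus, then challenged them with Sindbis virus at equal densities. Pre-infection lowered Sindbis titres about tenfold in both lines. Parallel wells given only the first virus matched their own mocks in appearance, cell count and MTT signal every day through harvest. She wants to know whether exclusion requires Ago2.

**1. What could a hasty conclusion get wrong?**

It could mistake damage for exclusion. Without RNA interference, a normally harmless virus can injure cells, lowering challenge titres and hiding the loss of genuine exclusion.

**2. Does that apply here?**

No. Both infected lines stayed as healthy as their mocks through harvest, so their titres can be compared directly.

**3. What should she calculate and conclude?**

She should calculate log10(challenge-only titre / pre-infected titre) for each line. Both give about one, so Ago2 is not required for exclusion under these conditions.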